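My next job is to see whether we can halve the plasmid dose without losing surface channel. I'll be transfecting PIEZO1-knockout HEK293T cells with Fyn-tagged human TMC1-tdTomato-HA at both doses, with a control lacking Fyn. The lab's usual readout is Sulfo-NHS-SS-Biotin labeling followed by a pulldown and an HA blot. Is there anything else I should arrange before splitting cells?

This TMC1 is human, and this exact construct biotinylates well in these cells. It's Fyn-tagged mouse TMC1 that labels faintly while sitting at the surface. For that protein I'd arrange quantified imaging against a retained control, followed by plasma membrane isolation, but I have no such reason here.

I'll label both doses and the control together, load matched samples with their inputs, and compare unsaturated bands across repeat transfections. If the surface signal holds up with half the plasmid, I'll switch to the lower dose.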